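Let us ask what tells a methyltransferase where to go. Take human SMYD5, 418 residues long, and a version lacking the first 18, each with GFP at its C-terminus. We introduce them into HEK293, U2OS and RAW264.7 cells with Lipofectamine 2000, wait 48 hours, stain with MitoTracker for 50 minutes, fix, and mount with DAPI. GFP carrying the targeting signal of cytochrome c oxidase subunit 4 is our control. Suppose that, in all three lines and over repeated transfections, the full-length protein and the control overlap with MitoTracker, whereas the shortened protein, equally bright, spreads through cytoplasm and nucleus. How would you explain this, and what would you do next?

Mitochondrial targeting information commonly lies at a protein's N-terminus, and a C-terminal GFP leaves that end free. Losing localisation on removing 18 residues fits such a signal, while the control shows that mitochondrial targeting can be recognised under these conditions.

The deletion might instead destabilise the protein or release free GFP, which would also spread through cytoplasm and nucleus. Equal brightness argues against simple loss of expression, and cleavage would have to affect most of the fusion in all three lines. That is unlikely, although an anti-GFP blot is worthwhile because the intact fusion, at roughly 72 kDa, would enter nuclei only slowly by diffusion. Overexpression could also distort localisation, but it hardly explains why two equally expressed proteins differ so consistently. It mainly limits what can be said about endogenous SMYD5.

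The best explanation is that the first 18 residues are required for mitochondrial localisation of this fusion, probably as all or part of a targeting signal. The next experiment is to fuse those residues alone to GFP, with a longer segment of about 30–40 residues in parallel. Mitochondrial fluorescence would establish sufficiency, and point mutations could then identify the important residues. Protease protection of isolated mitochondria, with and without outer membrane disruption and detergent, would distinguish import from surface attachment, which microscopy cannot do here. Finally, fractionation with a knockout-validated antibody, or tagging of the endogenous gene, would show how much native SMYD5 goes there before mitochondrial substrates are sought.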